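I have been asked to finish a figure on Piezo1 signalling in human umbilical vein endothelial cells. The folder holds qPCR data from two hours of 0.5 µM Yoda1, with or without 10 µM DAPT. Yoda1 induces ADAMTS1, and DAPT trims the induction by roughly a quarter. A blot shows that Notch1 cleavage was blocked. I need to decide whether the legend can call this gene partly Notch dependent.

What else could remove a quarter? DAPT at this dose can cut Yoda1-evoked calcium entry by about 30%, so any calcium-driven gene might dip. The blot would look the same either way. That estimate rests on limited evidence from one endothelial type, so I need my own measurement.

I will load parallel wells with fura-2 and copy the qPCR doses and timing. After a 60-second baseline, I will add Yoda1, integrate the baseline-subtracted 340/380 ratio over a fixed window including the plateau, and subtract the matching Yoda1-free control. Fractional loss is 1 − (area with inhibitor / area with vehicle). I cannot deduct that from the transcript loss, since the relationship may be nonlinear.

The deciding arm is 5 µM GI254023X, an ADAM10 inhibitor that can suppress Notch1 cleavage without detectably altering calcium entry. I will verify both. If it also lowers induction, the pathway is implicated, and NOTCH1 knockdown, with its own calcium check, can test Notch1 specifically. If only DAPT works, I will suspect weaker calcium entry. For now, my legend reports the reduction and names that alternative.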